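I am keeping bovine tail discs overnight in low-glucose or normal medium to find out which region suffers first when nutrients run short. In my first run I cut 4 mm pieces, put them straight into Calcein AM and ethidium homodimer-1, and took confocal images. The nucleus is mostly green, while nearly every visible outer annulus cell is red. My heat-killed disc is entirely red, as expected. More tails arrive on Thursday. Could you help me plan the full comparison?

In dense outer annulus, calcein can miss living cells while ethidium still labels dead ones, even in small pieces. Healthy tissue can then read a few percent viable when the truth is around 90%. Your killed disc cannot expose this, because it looks red whether or not calcein gets in.

On Thursday, add a freshly dissected disc as a live control, and treat all discs alike:

1. Cut 3–5 mm pieces, separating nucleus, inner annulus and outer annulus.
2. Digest in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
3. Stain in 1 mL serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in darkness.
4. Wash twice and image immediately in PBS, with settings fixed on both controls.
5. Count at least three fields per piece, away from cut edges, and calculate 100 × green/(green + red).

Compare your media only once every fresh region exceeds roughly 85%. Also compare red counts in killed tissue with and without digestion, since losing dead cells would inflate viability.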